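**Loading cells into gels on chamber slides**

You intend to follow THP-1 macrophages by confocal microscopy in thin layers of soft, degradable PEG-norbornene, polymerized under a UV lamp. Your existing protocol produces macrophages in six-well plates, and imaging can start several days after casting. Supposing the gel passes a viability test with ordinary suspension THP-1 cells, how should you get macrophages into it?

Load the cells while they are still monocytes. Cure the layers, cover them with medium containing 200 nM PMA for 72 hours, and wash twice. Confirm CD11b and CD68 using spare gels.

Transferring finished macrophages from plates can leave few survivors, even in a gel that passes with suspension cells. Whether detachment or curing is to blame remains uncertain. Because labs do not all get the same result, check your own layers by live/dead staining on days 1, 3 and 7. With your flexible start date, differentiate directly in the gels.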